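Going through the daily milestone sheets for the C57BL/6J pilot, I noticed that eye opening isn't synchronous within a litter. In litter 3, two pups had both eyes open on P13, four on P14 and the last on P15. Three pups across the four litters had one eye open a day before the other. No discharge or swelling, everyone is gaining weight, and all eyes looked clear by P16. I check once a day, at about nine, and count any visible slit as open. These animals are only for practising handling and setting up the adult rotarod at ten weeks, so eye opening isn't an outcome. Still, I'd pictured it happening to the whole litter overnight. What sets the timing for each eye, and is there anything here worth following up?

What you're seeing is normal, and nothing needs following up. C57BL/6J pups usually open their eyes around P12 to P15, and a spread of two or three days within a litter is common, as is one eye leading by a day.

The lids fuse before birth, then separate as the cells along the junction keratinise and lose their attachments. A few things shape when you see that happen:

- Each lid junction matures locally, so left and right run on similar schedules without being locked together.
- Overall maturity, nutrition and signals such as thyroid hormone and epidermal growth factor influence the pace, and heavier pups often open a little earlier.
- Daily checks can exaggerate small gaps. An eye that opens at eight and one that opens at ten will be recorded a day apart.

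Your check at a fixed time, with any slit counted as open, is a sensible method. I'd only ask the vet to look if an eye stayed shut beyond about P17, or became swollen, sticky or cloudy. This strain occasionally has small or missing eyes, but you would have noticed that once the lids opened.

With every eye clear by P16 and everyone gaining weight, you can carry on with handling and the rotarod at ten weeks as planned.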